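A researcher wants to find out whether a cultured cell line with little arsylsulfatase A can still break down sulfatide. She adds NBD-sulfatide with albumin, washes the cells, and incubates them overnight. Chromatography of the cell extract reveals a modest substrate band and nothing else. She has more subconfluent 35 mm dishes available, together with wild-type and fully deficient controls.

A report of "no turnover" would confuse an undetected product with an absent one.

**Question 1. Why could active cells give this result?**

Labeled breakdown products mostly move into the medium, which she did not examine. Albumin is also a weak carrier for this lipid, leaving little substrate for a scarce enzyme. Because sulfatide bears a negative charge, it can be delivered like DNA with the cationic reagent FuGENE HD, giving around three to four times as much uptake.

**Question 2. How should she treat and analyze the remaining dishes?**

For each dish, she dissolves 5 nmol of dry NBD-sulfatide in 1.5 µL methanol, mixes in 1.5 µL FuGENE HD, and transfers the mixture to culture medium without phenol red. She incubates for 6 hours at 37 °C, washes, and gives an 18-hour chase in fresh medium.

The chase medium is her main sample. She binds its lipids to a conditioned C18 column, washes with 4 mM hydrochloric acid, and elutes with chloroform/methanol (1:1). After drying and redissolving them, she runs a thin-layer plate in chloroform/methanol/acetic acid (190:9:1) next to NBD standards for sulfatide, galactosylceramide and fatty acid. She images it at about 473 nm excitation and 537 nm emission.

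**Question 3. Which checks make the answer believable?**

The uptake advantage rests on sparse evidence and may differ in her line. She should compare the carriers for viability and cell-associated substrate per milligram of protein, adjusting reagent ratio, serum and complexing time. Fluorescent perinuclear vesicles will confirm that the lipid has entered, although it need not remain lysosomal.

Wild-type cells should release products, and the fully deficient control defines the background. She must look specifically for galactosylceramide, since some cells, including macrophages, can liberate fatty acid without arylsulfatase A.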